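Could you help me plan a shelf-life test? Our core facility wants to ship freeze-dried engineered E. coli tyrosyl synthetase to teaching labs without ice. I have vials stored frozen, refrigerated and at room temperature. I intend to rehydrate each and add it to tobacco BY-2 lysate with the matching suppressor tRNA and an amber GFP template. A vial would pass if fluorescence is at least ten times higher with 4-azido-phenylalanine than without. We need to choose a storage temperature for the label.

Judge every vial against a mock vial containing formulation buffer and no synthetase, with the analogue and tRNA present in both reactions. Your proposed rule could pass completely denatured enzyme. BY-2 lysate can make analogue-dependent GFP unaided, seemingly because tobacco enzymes charge the suppressor with azido-phenylalanine. This effect is not well characterized, so measure it in each lysate lot.

At each time point, run replicates of the stored vial, the mock and fresh purified enzyme. Keep your analogue-free wells, and add amber-free GFP and a blank without template. After blank correction, calculate (vial − mock)/amber-free GFP. Count a vial as active only when this gain stays above zero on repetition. It measures added yield, so do not label it as percent catalytic activity remaining.

Before starting, confirm that fresh enzyme clearly outperforms the mock. If both nearly match amber-free GFP, the assay cannot reveal decay. Reduce the analogue or tRNA and repeat an enzyme dilution series that includes zero. You can also cross-check with O-propargyl-tyrosine, if your variant accepts it, using its own mock and analogue-free wells.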